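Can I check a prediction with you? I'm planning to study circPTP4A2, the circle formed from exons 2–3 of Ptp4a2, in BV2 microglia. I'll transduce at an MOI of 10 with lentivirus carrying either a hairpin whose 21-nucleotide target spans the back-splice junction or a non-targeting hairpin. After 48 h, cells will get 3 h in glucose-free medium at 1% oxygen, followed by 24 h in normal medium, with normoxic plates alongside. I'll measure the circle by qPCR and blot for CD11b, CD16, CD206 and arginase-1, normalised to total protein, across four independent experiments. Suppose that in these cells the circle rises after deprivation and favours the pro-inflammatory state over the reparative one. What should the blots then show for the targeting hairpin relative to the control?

If your qPCR and non-targeting control looked fine but the conclusion proved wrong, I would first trace it back to what else the hairpin silenced. Linear Ptp4a2 contains the same exons, and a circle-specific qPCR would miss its loss. However, only the circle joins the end of exon 3 to the start of exon 2. With a reasonably centred target, the linear message offers only about 10 or 11 contiguous matching bases at either site, well short of the pairing needed for efficient Argonaute cleavage. Seed-mediated repression remains possible but is usually weak, so enough loss of linear message to drive all four markers is unlikely. Primers outside exons 2–3 would confirm this on the same cDNA.

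The other place I would look is timing, since knockdown measured at harvest could hide incomplete depletion when deprivation began. Circles are long-lived, but the hairpin cleaves them directly, so you are not waiting for natural turnover. Lentiviral expression is normally established by 48 hours, and you harvest at about 75 hours, with much of the marker response developing during recovery. Incomplete early knockdown could shrink the difference, but it should not reverse it. Any activation caused by transduction itself is shared with your control.

On your supposition, then, the targeting hairpin should give weaker CD11b and CD16 bands and stronger CD206 and arginase-1 bands than the non-targeting hairpin after deprivation and recovery, alongside a blunted rise in the circle. Expect a partial shift, with the inflammatory markers probably remaining somewhat above normoxic levels. The normoxic plates should show little difference between hairpins, or a smaller one in the same direction, because they have less circle and less activation to suppress.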